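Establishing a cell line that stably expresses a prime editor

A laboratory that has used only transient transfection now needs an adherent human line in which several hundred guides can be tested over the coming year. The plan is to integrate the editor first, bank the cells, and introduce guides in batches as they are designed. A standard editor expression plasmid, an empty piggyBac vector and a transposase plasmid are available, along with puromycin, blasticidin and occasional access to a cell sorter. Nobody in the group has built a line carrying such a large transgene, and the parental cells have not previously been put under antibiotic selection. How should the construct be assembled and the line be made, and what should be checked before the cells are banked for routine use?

I would make a blasticidin-selected piggyBac pool, bank it early, and choose between the pool and a few clones by measured editing. This leaves puromycin free for guides. If the line is negotiable, 293T is convenient because its weak mismatch repair favors editing.

Assemble the editor, preferably PEmax, between the piggyBac terminal repeats by Gibson assembly. Drive it with CAG, or alternatively full-length EF1α, rather than carrying over the CMV promoter from your standard plasmid. An integrated CMV editor can edit poorly by the time guides are added, possibly through silencing. Remove the editor's stop codon, add P2A and blasticidin resistance, and finish with a polyadenylation signal, so survival depends on editor translation. A linked fluorescent marker helps with sorting and spotting silencing. For cells with intact mismatch repair, consider dominant negative MLH1, ideally inducible to limit accumulating mutations. This cargo is within piggyBac's capacity, but sequence the whole plasmid and confirm that it edits transiently.

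First run kill curves on the parental cells, trying 2 to 20 µg/mL blasticidin and 0.25 to 4 µg/mL puromycin. Use the lowest doses that kill everything in about seven to ten days and three days, respectively. Transfect a six-well culture with about 2 µg transposon and 0.5 µg transposase plasmid, alongside a control without transposase. Start blasticidin after 48 to 72 hours and continue for about two weeks, by which time the control should be nearly empty. If few cells survive, improve delivery or try electroporation. Freeze some pool, then sort single cells or use limiting dilution to obtain about a dozen clones.

Before banking, test a proven pegRNA, such as one for HEK3, and two relevant targets using your intended delivery method. Include parental cells transiently transfected with editor and the same guides as a benchmark. Measure edits and indels by amplicon sequencing, and repeat after a month of culture to catch silencing. Confirm full-length editor by Cas9 western blot, normal growth, identity, absence of mycoplasma, and loss of transposase by PCR.

Bank about ten master and twenty working vials, and test a thaw. Maintain blasticidin, thaw afresh every two months, and include the same control guide in every batch. If a batch edits poorly, check editor expression before redesigning guides.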